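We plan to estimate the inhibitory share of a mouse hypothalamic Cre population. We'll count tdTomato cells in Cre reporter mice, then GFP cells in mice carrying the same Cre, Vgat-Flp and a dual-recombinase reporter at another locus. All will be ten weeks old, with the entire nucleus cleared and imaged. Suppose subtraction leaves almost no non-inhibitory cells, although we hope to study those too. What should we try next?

Uneven sampling of sections would be the usual suspect, but you are imaging the whole nucleus. I would look instead at how your whole and your part are made visible, by different reporters in different animals.

When two labelling systems each define a population, the one designed to be narrower needn't fall inside the other. Every cell seen only by the narrower system gets subtracted from a total that never included it.

Here, any GFP neurons that the tdTomato reporter would have missed will raise the inhibitory share and eat into the remainder. You might abandon a substantial population because arithmetic made it vanish. Fly flip-out intersections can apparently label many cells outside their parent pattern, though the evidence is narrow and the cause unknown. In your mice, this is only a suspicion.

I would next measure composition within the Cre reporter mice themselves. Run in situ hybridisation for Vgat on sections spanning the nucleus, preserving or immunostaining the tdTomato signal. In each animal, score every sampled tdTomato cell as Vgat-positive or negative, which counts your non-inhibitory candidates directly. To settle whether the intersection is nested, breed both reporters into mice carrying both recombinases and look for GFP cells lacking tdTomato. If it is nested, there should be essentially none. Until then, report the two original counts separately, each with its genotype, spread and number of mice, and derive neither a percentage nor a remainder from them.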